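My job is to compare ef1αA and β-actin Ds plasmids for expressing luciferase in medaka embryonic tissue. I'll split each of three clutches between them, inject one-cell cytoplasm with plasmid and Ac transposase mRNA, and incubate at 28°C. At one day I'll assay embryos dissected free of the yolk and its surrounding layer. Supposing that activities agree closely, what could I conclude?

Differences between mothers are the obvious worry, but every clutch supplies both groups.

More interesting is that different candidates share one customary procedure, which can conceal the ability of whichever it suits less. In cell fusion assays, a shortened receptor repaired with a peptide looks unduly weak on the intact receptor's schedule.

For injection site to do that, there must be another site that better serves my purpose. With whole-egg lysates there is: the promoters tie in cytoplasm, but ef1αA alone gains about 3.5-fold in yolk. My samples, though, contain only embryo, and material injected into medaka yolk reaches the embryo poorly. Protein made outside it is neither wanted nor measured.

So I'll keep cytoplasmic injection, at 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and compare activity per unit of total protein. Close agreement would mean that the promoters give similar overall expression in one-day embryos.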